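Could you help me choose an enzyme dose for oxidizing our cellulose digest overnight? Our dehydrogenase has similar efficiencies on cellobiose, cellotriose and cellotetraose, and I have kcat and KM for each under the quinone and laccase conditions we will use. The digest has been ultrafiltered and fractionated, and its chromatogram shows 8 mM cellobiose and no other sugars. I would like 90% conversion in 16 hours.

A hasty estimate would get the dose wrong by treating kcat/KM as sufficient at 8 mM, where the enzyme may be largely saturated. Use both constants, and the standard calculation will serve you well.

With digests, I would normally also ask whether several chain lengths are competing, since longer ones can take a greater share of the enzyme than separate assays imply. Your chromatogram settles that. Cellobiose is the only substrate, so you have no chain-length preference to measure.

Take the cellobiose constants and use the integrated Michaelis–Menten equation:

[E] = ([S]0 − [S] + KM ln([S]0/[S]))/(kcat × t).

For your target, this becomes (7.2 mM + 2.30 KM)/(kcat × 57,600 s). Entering KM in mM and kcat per second gives the enzyme concentration in mM.

Treat that as a minimum, because activity may fall overnight. Keep the laccase in excess and the liquid aerated, try the dose on a small portion, and check that no more than 0.8 mM cellobiose remains. Then run the batch.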